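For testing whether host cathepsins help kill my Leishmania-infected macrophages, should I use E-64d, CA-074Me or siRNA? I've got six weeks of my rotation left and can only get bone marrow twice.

I'd use E-64d. It enters cells and covers the cysteine cathepsins broadly, which suits a first test. CA-074Me is a reasonable follow-up for cathepsin B, although it also inhibits L in cells. Optimising siRNA could consume both marrow preparations.

Freeze spare marrow from the first harvest and differentiate the rest for seven days in M-CSF. Try 3, 10 and 30 µM E-64d with matched DMSO at 0.1%, on infected and uninfected cells. Add it after washing off free parasites, so uptake is unaffected, and refresh daily. Score macrophage death by imaging a dye such as SYTOX Green, and confirm inhibition with a fluorogenic cathepsin substrate. Use the second harvest to repeat the lowest effective dose alongside 10 µM CA-074Me, and the frozen marrow for a third run, keeping mice separate.

The main catch is that Leishmania has its own cysteine peptidases, which both drugs can hit. Count amastigotes per cell in parallel, because protection with fewer parasites could be an antiparasitic effect. Protection at equal burden fits a host role, but a drug could also block a parasite enzyme that damages the cell without changing parasite numbers, so telling them apart takes knockout cells or knockdown. I'd only attempt siRNA if your lab already has it working in these macrophages.

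If E-64d blocks activity without protecting, try pepstatin A to cover cathepsin D.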